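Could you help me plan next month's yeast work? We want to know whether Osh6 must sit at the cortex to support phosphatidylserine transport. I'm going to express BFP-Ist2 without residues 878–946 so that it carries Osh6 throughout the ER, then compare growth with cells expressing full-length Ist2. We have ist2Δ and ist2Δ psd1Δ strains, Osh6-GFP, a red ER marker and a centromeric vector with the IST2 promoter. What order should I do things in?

Put microscopy before growth. In ist2Δ cells, this BFP-tagged truncation mislocalizes and looks aggregated, even from a low-copy plasmid with its own promoter. A growth defect could then reflect a shortage of working protein and tell you nothing about where Osh6 must sit. The outcome varies between laboratories, so let your own images decide.

1. Build full-length Ist2, the truncation and the truncation ending in a CAAX prenylation motif, all in your centromeric vector. CAAX restores normal localization by reattaching the tail to the plasma membrane. Use it as a localization control only, as it will not spread Osh6 over the ER and its transport function is not established.

2. Image several ist2Δ transformants of each with the ER marker, using identical settings. This is the deciding step. You want an even signal throughout the ER, including the ring around the nucleus.

3. If you see that pattern, confirm that the protein is intact, for example by western blot, and that Osh6-GFP follows it. Include the binding mutant Δ736–743 as the negative control.

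4. If the signal is clumped, faint or elsewhere, redesign. First try another tag or cut point, or graft the Osh6-binding region, residues 704–761, onto another ER protein. These options are untested, so put each through steps 2 and 3. Make several graft positions, because the region recruits Osh6 poorly when placed next to the transmembrane domain in a long Ist2 tail.

5. Test function separately from recruitment. Preculture the ist2Δ psd1Δ transformants with 2 mM ethanolamine, wash them and score growth without ethanolamine, beside full-length Ist2 and Δ736–743.

Attribute a growth difference to moving Osh6 once the construct is intact, reaches the general ER and recruits Osh6 there. Otherwise, return to step 4.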